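An immunologist might expect any standard vesicle marker to certify vesicles from mouse B cells. Yet after stimulation with interleukin-4 alone, only CD9 is reliably detected, for unknown reasons. Insisting on CD63 or CD81 rejects real vesicles.

Similarly, detergent agarose gels preserve only detergent-resistant protein aggregates and resolve small ones poorly. Samples that differ greatly in small assemblies can therefore look identical. In each case, the assay displays only part of what it supposedly surveys.

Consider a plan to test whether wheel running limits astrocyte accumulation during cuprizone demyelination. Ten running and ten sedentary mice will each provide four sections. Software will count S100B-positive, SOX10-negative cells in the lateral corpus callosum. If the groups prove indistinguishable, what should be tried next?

The comparison rests on one label, and differences among things that a label cannot recognise never reach the data. Astrocytes without S100B correspond to the rejected vesicles and the unseen assemblies. Both totals will be low, and an effect of exercise could be wrongly dismissed.

Although S100B captures nearly all GFAP-positive cells at the demyelinating midline, up to about a third escape it laterally. Local coverage must outrank convenient segmentation, so recount with GFAP. Score a shell around each nucleus, requiring signal continuous with a cell body or emerging processes, and check against blinded manual counts in both groups. Because GFAP rises with reactivity, confirm any difference with locally validated ALDH1L1 before claiming a change in number.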